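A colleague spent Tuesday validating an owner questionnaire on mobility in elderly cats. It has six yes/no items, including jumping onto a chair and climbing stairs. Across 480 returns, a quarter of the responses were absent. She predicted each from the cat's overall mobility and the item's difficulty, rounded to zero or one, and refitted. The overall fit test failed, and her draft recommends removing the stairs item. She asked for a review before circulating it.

This draft risks blaming the stairs item for misfit created during data preparation. Rounding makes a 60% chance of "yes" into a certainty, replacing a smooth response curve with a step. Refitting cannot absorb that. With this many gaps, a true Rasch model may fail Q1, the test of item counts within score groups, more often than not, even if owners skipped entirely at random.

She should restore the blanks, estimate by marginal maximum likelihood from the answers owners gave, and retest, cross-checking fit on fully answered returns. Any completed table should use random draws with P(yes) = 1/(1 + exp(difficulty − mobility)), only for cats with four or more answers. Other cats keep their observed responses, and reported difficulties come from the unfilled fit. Substituting each cat's rounded average might pass, but it exaggerates variance, scalability and reliability.

The size of these effects is uncertain for her form. Before cutting anything, she should simulate model-conforming cats, remove a quarter of the answers, both randomly and mainly among less mobile animals, and see how often her analysis wrongly rejects.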